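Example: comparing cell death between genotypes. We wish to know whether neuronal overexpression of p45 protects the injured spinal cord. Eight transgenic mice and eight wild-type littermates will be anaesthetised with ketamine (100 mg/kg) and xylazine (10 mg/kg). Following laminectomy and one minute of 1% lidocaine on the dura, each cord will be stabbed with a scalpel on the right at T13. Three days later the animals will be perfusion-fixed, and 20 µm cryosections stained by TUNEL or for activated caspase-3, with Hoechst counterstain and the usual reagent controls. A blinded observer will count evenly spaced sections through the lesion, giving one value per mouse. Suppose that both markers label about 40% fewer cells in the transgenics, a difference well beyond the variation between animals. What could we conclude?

We could conclude that the p45 transgenics have roughly 40% less apoptotic cell death around the lesion three days after injury, which supports a protective effect. TUNEL alone can also label necrotic cells, but its agreement with activated caspase-3 points to apoptosis. Ketamine and lidocaine can influence neuronal survival, yet both groups receive the same brief exposure, so they are an unlikely explanation for a difference of this size. Littermates control for genetic background, blinded and evenly spaced counts guard against selective scoring, and one value per mouse gives eight independent observations per genotype. Variation between stab wounds is already included in the scatter between animals, which the effect clearly exceeds.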